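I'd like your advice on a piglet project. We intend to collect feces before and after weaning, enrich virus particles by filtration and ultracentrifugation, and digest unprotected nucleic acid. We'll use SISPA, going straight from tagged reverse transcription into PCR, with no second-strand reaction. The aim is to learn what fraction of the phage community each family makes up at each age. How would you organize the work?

Begin with a small pilot, and freeze unamplified extract from every animal. Omitting second-strand synthesis does not keep ssDNA viruses out. In enriched adult human stool, SISPA can give around nine-tenths Microviridae reads, just as multiple displacement amplification (MDA) can. Even there, the donors are few and labs' findings conflict. Whether piglet feces behave that way is unknown, so you will have to measure it.

Put a few extracts from each age through both SISPA and MDA. From the assemblies, select a Microviridae phage and a dsDNA phage in each sample. Design several short qPCR assays along each genome, as SISPA covers some regions poorly. Then compare the Microviridae-to-dsDNA ratio in each product with that in its frozen extract. Comparing only the products would miss any skew they share.

Unchanged ratios should send you to the enrichment steps or the piglets themselves to explain any dominance. An increase confined to MDA supports keeping SISPA, with abundance claims still drawn from unamplified extract. If both increase, use the reads for genomes and measure the weaning effect without amplification.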